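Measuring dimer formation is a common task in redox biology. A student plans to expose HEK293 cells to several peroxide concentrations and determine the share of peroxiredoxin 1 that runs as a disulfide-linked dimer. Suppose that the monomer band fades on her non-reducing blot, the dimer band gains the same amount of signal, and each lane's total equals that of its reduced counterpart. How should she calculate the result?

Ordinary densitometry is appropriate. A fading monomer becomes misleading when signal goes missing from the lane. This happens with MITF in peroxide-treated melanocytes, where the band can nearly disappear although reduction after electrophoresis places most detected protein close to monomer size. Such cases call for separating the proteins first and reducing them afterwards. In the student's case, the dimer accounts for the whole loss and the totals agree with the reduced samples, so there is no missing signal to find.

The usual procedure is as follows.

1. After peroxide exposure, treat the cells with 100 mM N-ethylmaleimide for 5 minutes, then lyse them. Blocking free thiols limits oxidation during handling.
2. Measure the protein concentration and divide each lysate into equal portions. Reduce one with DTT and leave the other unreduced.
3. Separate equal loads, keeping reduced samples well away from unreduced ones, because DTT can diffuse between neighbouring lanes.
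4. Transfer, probe and image the samples together, within the linear range of detection.
5. Subtract local background and record the monomer signal, M, and the dimer signal, D. Record the reduced signal alongside their sum to document the agreement.
6. Calculate the share in dimers as D / (M + D). The dimer signal should not be halved, since the quantity sought is the share of subunits that run as dimers.
7. Repeat with independent cultures, including an untreated control each time.

Both terms in the ratio come from one lane, so small loading differences cancel. The untreated control supplies the baseline, which matters because some dimer may be present before any peroxide is added.

No second dimension is required. The student should plot the dimer share against peroxide concentration and show the variation between cultures.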